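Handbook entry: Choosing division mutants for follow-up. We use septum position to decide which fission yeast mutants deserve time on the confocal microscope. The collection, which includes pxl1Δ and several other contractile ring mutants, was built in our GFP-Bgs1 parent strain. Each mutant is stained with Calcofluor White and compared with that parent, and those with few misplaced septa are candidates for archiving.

1. Keep mild mutants for now. GFP-Bgs1 partly rescues ring sliding and septation in pxl1Δ, and reportedly helps an rng2 mutant, so important genes could rank low.
2. Rebuild each mutant and its control with untagged Bgs1. Sharing the tag cannot cancel rescue, because control septa are already centered.
3. Stain all four strains and count septa more than 10% of cell length from the middle. This tests for rescue, which cannot be assumed for every mutant.
4. Rank by the untagged difference, since the tagged score probably understates Pxl1's contribution.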